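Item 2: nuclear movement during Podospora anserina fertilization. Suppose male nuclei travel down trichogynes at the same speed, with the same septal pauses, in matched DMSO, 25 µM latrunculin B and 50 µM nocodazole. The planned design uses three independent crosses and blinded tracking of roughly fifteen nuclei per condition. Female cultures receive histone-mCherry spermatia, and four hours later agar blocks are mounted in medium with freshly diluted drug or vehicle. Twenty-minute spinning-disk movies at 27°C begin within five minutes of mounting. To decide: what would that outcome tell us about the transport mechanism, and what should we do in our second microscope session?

Identical speeds and pauses under both drugs would be surprising, since long-range nuclear movement in filamentous fungi generally relies on microtubules and their motors, sometimes with help from actin. Before reaching for a new mechanism, I have to ask whether either polymer was actually gone.

The expectation that these drugs work within minutes comes from cultured animal cells and exposed yeasts or hyphae, where the compound reaches the cell immediately and the filaments turn over quickly. Here it must reach trichogynes on or within an agar block that starts out drug-free. A small molecule needs on the order of tens of minutes to diffuse through a millimeter of gel, and the entire movie ends within about twenty-five minutes of mounting. Surface trichogynes may be dosed promptly, but their walls, drug efflux or unusually stable filaments could still protect the transport machinery. Nocodazole sensitivity also varies considerably among fungi, so a high nominal concentration is no guarantee.

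Fresh dilution makes degraded working solutions unlikely, matched DMSO accounts for the solvent, and blinding protects the tracking. Fifteen nuclei per condition across three crosses could miss a modest slowdown, but should reveal an arrest. None of this shows that the drugs acted, because histone-mCherry reports only the nuclei. Unchanged movement would therefore fit ineffective treatment as well as it fits redundant actin and microtubule systems, or transport that needs neither. It would tell us almost nothing about mechanism yet.

I would devote the second session to seeing whether the drugs disrupt their targets in the trichogynes themselves, using females with fluorescent tubulin and an actin reporter, or fixed staining if those are unavailable, under the same mounting and timing and alongside DMSO. Arrested vegetative tips would not establish that for a different cell type. If the filaments persist, we should lengthen exposure or change inhibitor, for example to benomyl, until they disappear, then track again. If they vanish and nuclei still travel normally, we can conclude that neither system is individually required over that interval, and combined treatment becomes the next experiment.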